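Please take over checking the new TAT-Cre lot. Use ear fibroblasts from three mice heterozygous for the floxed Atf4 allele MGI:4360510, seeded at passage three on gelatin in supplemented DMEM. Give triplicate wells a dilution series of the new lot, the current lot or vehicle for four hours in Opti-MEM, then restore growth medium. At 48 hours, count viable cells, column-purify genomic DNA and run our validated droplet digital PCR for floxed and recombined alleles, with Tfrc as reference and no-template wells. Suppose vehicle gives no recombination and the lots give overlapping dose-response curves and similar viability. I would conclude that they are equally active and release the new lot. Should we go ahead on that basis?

A lot comparison could mislead if recombination changed which cells survived to be measured. ATF4 supports amino acid synthesis and resistance to oxidative stress, so fibroblasts lacking it can be lost in culture, lowering the apparent recombined fraction. These cells are heterozygous, however, and retain a wild-type copy after excision. With supplemented medium and only 48 hours of growth, strong selection is unlikely, and it would act on both lots alike. For the same reason, any modest effect of the particular floxed allele on expression should not bias the comparison.

Saturation could hide a weaker lot if only one high dose were tested. A dilution series addresses this, because overlapping dose-response curves compare the lots where recombination still depends on dose. Serum can reduce TAT-Cre delivery, but exposure takes place in Opti-MEM under matched conditions. Toxicity from the protein or its contaminants could also distort the result, yet similar viable counts argue against an important difference.

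The readout deserves a check because excised DNA circles can persist briefly and might register in some floxed-allele assays. Here the validated assay also measures the recombined allele directly, with Tfrc accounting for DNA input. Having one floxed copy per cell sets the expected maximum at about half the Tfrc count, equally for both lots. Measuring DNA avoids any delay from protein turnover or reporter expression, and the negative vehicle wells argue against pre-existing recombination or contaminating template.

None of these risks undermines the proposed reading. I am fairly confident that the stated results would show equivalent activity, within the assay's precision, under these conditions. Go ahead as planned and release the new lot.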